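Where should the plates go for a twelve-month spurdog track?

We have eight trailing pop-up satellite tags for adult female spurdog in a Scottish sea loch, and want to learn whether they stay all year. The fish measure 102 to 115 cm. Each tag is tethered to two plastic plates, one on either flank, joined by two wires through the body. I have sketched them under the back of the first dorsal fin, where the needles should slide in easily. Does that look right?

Move them forward until the front wire passes through the cartilage at the base of the first dorsal spine. Wires in muscle alone can gradually work out, shedding tags after about six to seven months.

Push the front hollow needle across just where the spine starts, expecting firmer resistance than in muscle. Miss both the hard spine and the vertebral column below. The rear wire runs parallel through muscle. There is no established depth, so dissect a similarly sized carcass first. Evidence for this placement is limited, so inspect any recaptures for wire movement.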